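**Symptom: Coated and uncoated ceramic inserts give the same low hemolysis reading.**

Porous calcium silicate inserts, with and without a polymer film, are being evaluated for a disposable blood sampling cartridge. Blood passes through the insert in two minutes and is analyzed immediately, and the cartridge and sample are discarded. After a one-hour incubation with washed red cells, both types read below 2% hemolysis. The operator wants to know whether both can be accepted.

Rejecting this run because the readings match would discard a result that is probably sound. Matching early values are a concern when a reactive ceramic will stay in contact with blood, as an implanted scaffold does. Continued dissolution can then produce large and unequal lysis by the next day, and both 1- and 24-hour readings are needed, each with its own controls.

Here, blood leaves the insert after two minutes and is analyzed at once. There is no prolonged exposure, and the one-hour assay already lasts thirty times as long as the real contact. Verify the run in the ordinary way.

1. Confirm that both types were tested in triplicate at 37 °C with the same insert mass, liquid volume, buffer and cell concentration.
2. Check that a saline negative control, a water-lysed positive control and cell-free insert blanks were incubated for the same hour. The negative supernatant should be nearly colorless and the positive fully lysed. Repeat with fresher cells if the negative is noticeably red.
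3. Make sure that the cells were pelleted and the supernatant was spun again, because ceramic dust scatters light.
4. For each tube, subtract absorbance at 700 nm from absorbance at 541 nm, and then subtract the corresponding blank to obtain A.
5. Recalculate hemolysis (%) as 100 × (A_sample − A_negative)/(A_positive − A_negative).
6. Apply the customary short-test limits, under which less than 2% is non-hemolytic and more than 5% is hemolytic.

If these checks hold, accept both inserts as non-hemolytic for this brief contact, and record the test duration with the result. No overnight incubation is needed. Choose between the inserts on other requirements, such as flow, cost and compatibility with the intended analysis.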